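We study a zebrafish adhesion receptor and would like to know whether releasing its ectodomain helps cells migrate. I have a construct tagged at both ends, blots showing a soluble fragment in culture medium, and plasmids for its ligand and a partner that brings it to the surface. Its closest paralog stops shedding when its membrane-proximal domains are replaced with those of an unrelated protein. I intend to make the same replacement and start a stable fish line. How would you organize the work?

Start by finding where your own receptor is cut, because a paralog's design can fail twice over. The Frazzled domain swap that protects fly Robo1 leaves Robo3 cleavable in culture and also costs it detectable binding to RPTP69d, which promotes its surface presentation. That single example cannot predict your protein's behavior, so check in cells before raising fish.

Purify the cell-associated fragment and identify its new terminus by mass spectrometry. Build several short deletions and length-preserving substitutions around that position, leaving folded domains intact wherever you can.

Express each at wild-type levels. Using the intracellular tag, divide fragment by fragment plus full-length receptor. Keep variants that clearly lower this fraction and release less ectodomain.

Next, require co-immunoprecipitation with both ligand and partner. Measure biotinylated surface receptor over input with and without the partner, and require the same boost that wild type receives. Simply seeing surface protein would miss lost regulation.

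Establish lines only from passing variants, and verify cleavage resistance in embryos. If resistance always costs partner binding, you cannot assign a migration defect to shedding alone.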